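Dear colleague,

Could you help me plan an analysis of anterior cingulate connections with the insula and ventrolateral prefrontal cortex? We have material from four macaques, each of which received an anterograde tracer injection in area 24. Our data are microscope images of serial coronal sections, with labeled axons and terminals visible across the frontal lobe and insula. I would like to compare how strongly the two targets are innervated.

Count labeled terminal boutons in both targets using the same systematic random sampling scheme. Then calculate densities and compare targets within each animal, after confirming injection placement.

These connections are often missed in human diffusion tractography, where dominant anterior–posterior bundles divert streamlines. There, dividing directional amplitudes in the crossing region by their across-subject standard deviations can help recover them.

Your measurements come from tracer transported inside axons, which cannot be diverted by a larger neighboring bundle. There are no orientation distributions to reweight, so ordinary stereology is the right analysis.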